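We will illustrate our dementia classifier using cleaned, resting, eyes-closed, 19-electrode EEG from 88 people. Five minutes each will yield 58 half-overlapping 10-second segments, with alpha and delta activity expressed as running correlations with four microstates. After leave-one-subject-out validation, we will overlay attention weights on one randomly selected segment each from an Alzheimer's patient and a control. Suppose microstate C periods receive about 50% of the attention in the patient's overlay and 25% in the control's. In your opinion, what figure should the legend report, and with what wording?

Report both values, about 50% and 25%, as descriptions of the two segments shown. A suitable legend would read: "Attention weights overlaid on alpha- and delta-band microstate correlations for one randomly selected 10-second segment each from a participant with Alzheimer's disease and a control. In these segments, microstate C periods received approximately 50% and 25% of total attention, respectively. The examples illustrate how the classifier weights its input and are not estimates of participant or group averages."

The reason is that a legend should tell readers what they are looking at, and these percentages are calculated directly from the displayed data. Giving both is more informative than quoting a twofold ratio, which hides the size of each share and sounds like a disease effect.

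One might wonder whether either segment is unusual for that person. Resting EEG fluctuates, and ten seconds is only about 3% of a five-minute recording, so another draw could well give different percentages. That would matter if you used the overlays to claim that this patient, or Alzheimer's patients generally, draw more attention to microstate C. Here their job is to show what the model's weighting looks like, and even an atypical segment is a real example of that. Choosing at random also avoids picking the most persuasive picture. Your evidence for classifier performance comes from leave-one-subject-out validation across all 88 people, and it is unaffected by which two segments you display.

The illustration can therefore go ahead as planned. Keep the words "randomly selected" and "in these segments", and avoid "representative" or "typical", since you did not select them on that basis. With that wording, the two percentages are accurate and appropriate to print.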